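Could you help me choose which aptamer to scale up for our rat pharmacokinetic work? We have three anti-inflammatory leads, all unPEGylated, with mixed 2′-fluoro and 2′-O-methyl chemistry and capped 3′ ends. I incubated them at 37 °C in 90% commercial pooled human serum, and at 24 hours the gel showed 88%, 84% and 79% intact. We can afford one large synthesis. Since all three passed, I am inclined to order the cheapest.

Hold the order until you can rank them. Half-lives of such aptamers can differ more than tenfold between human sera, and a mild pool makes fragile and durable leads look alike.

Get at least three independent human sera, plus rat serum, none heat-inactivated. Keep them separate. Order the capped, unPEGylated oligonucleotide of pegaptanib as a clinically validated benchmark, and use it to find your most reactive human serum.

Run all four molecules together in every serum at 37 °C, with matching concentrations and serum fractions. Take a prequenched zero, then sample at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. Fit the full-length fraction from denaturing PAGE to exp(−kt), calculate half-life as 0.693/k, and divide by the benchmark's value within each serum. If nothing decays, find a harsher serum.

As a working rule, scale up a lead that at least equals the benchmark in reactive serum, lasts long enough for your application in ordinary sera, and still binds afterward. The rats will then tell you about circulation time, which also depends on renal clearance.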